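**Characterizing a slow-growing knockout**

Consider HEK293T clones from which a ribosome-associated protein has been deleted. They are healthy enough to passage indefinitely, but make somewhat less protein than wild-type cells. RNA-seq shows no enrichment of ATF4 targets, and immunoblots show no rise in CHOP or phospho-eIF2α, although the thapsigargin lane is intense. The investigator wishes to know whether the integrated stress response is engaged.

Mild, sustained activation can escape all three assays, and thapsigargin does not test their sensitivity to it. Measure ATF4 translation by flow cytometry instead. Place a red fluorescent protein behind ATF4's upstream open reading frames, with GFP on a second copy of the same promoter. Divide each sample's median per-cell red/GFP by that of same-day, vehicle-treated wild type. Infer activation when clones reproducibly exceed 1 and both the inhibitor ISRIB and restoring the gene reverse the rise. No validated cutoff exists, so repeat on four days and check that falling GFP is not responsible.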